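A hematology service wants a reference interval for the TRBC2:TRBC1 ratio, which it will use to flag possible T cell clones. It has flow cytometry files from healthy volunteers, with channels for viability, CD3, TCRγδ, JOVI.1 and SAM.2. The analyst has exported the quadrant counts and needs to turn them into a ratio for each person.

Start with what the cells express. Nearly every healthy αβ T cell carries one of the two constant chains. If p is the TRBC1 fraction and q is the TRBC2 fraction, then p + q ≈ 1.

Next, account for detection. Suppose JOVI.1 resolves TRBC1 fully, but only a fraction s of TRBC2 cells stain above threshold. The observed TRBC2 fraction is sq, and the remaining (1 − s)q appear double negative. Reagents differ in s, and SAM.2 can miss anywhere from a few to over a third of the cells JX1.1 detects.

The measured ratio is therefore sq/p. Losing a quarter of the positives turns 1.6 into 1.2. Because s varies between donors, it can both shift and widen the interval, and no fixed correction applies. Normalizing to single positives gives sq/(p + sq), from which s does not cancel.

The missed cells remain visible as double negatives, which leads to the procedure:

1. Gate live, single CD3+TCRγδ− lymphocytes. Confirm that the panel does not weaken JOVI.1 and that any secondary binds only its intended primary.
2. Plot both chains for several volunteers. Require two distinct clusters, roughly 1–2% double positives and no more than about 3% double negatives.
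3. Since q ≈ 1 − p, confirm that the TRBC2+ and TRBC1-negative percentages agree within a few points.
4. If these checks pass, express each chain as a percentage of all αβ T cells and build the interval from their ratios. Otherwise, restain with a reagent that separates better.
5. If restaining is impossible, healthy, unstimulated cells with two clean TRBC1 peaks allow a fallback. Cut at the valley and report (1 − p)/p as inferred. Missed TRBC1+ cells and residual γδ cells inflate it.

Patients will still need validated dual staining, because tumors may lack both chains and TRBC1 alone can show spurious dim subsets without cancer. Reagent performance is inconsistent across laboratories, so let your own checks decide.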